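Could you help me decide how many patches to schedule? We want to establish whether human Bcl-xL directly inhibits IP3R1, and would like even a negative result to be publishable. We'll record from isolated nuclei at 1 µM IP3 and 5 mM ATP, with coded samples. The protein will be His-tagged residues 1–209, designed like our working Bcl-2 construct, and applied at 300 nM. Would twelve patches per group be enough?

Before counting patches, look at where your construct ends. It omits the segment that normally seats the protein in a membrane. Surroundings can supply contacts or hold a molecule in a useful orientation, so a real interaction may fade without them. Something similar troubles sugar-binding assays, where a protein can recognise a sugar on one carrier and miss it on another, possibly because it is less accessible.

Here the support is the nuclear membrane, and the link to it is Bcl-xL's C-terminal anchor. Its exact contribution is unproven, but the limited evidence says that purified Bcl-xL needs it to inhibit IP3R1, whereas Bcl-2 does not. Extra patches would only make your false negative more precise.

So put protein preparation first in the schedule. Make residues 1–233 and measure the intact mass, because bacteria can clip the tail without any obvious change on a gel. Then titrate about 8–500 nM against dye-loaded liposomes with 100 nM Bax and 20 nM cBid, looking for release to halve near 20 nM. A folding test won't substitute, since the truncation folds well and is actually more heat-stable. Once the batch passes, record a pilot at 0.1, 0.3 and 1 µM against vehicle, and calculate your patch numbers from its scatter.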